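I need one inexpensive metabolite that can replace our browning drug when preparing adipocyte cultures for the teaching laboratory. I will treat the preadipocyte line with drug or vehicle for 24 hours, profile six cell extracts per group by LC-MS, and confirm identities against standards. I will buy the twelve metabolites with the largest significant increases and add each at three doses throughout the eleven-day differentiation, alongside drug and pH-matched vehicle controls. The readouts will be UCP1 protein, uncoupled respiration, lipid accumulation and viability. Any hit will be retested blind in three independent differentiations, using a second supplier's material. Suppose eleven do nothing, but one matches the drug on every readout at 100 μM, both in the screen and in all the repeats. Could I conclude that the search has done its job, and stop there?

What I need is a compound that reliably gives the class browned adipocytes, so I should judge the hit by whether anything could stop it doing that. Testing twelve compounds at three doses gives chance several opportunities to produce a winner. But a fluke would hardly match the drug again in three independent, blinded differentiations. An active contaminant is similarly unlikely when a second supplier's material works equally well, and the matched vehicle accounts for pH.

Could the cultures merely look browned? UCP1 can rise simply because more cells differentiate, and damaged mitochondria can give high uncoupled respiration. Here lipid accumulation and viability also match the drug, along with both UCP1 protein and respiration. General fat accumulation or toxicity would struggle to reproduce all four, and these are the properties I want the students to see.

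Over eleven days in warm medium, the metabolite might oxidise, be altered by serum enzymes or be converted by the cells into something else. The active substance might therefore differ from what I weigh out, and 100 μM might bear no relation to the level the drug produces inside cells. That would matter if I claimed that this metabolite mediates the drug's action. For preparing cultures, any such conversion has already been included in the test, because I added the compound throughout the same differentiation that I intend to use.

The search was certainly incomplete. A single extraction at 24 hours misses metabolites that appear later or are secreted, and some of my eleven failures may never have entered the cells. Yet another active compound would not make this one less useful, and I only need one. The dose is also practical, since a molecular mass of 200 would mean just 20 mg per litre of medium.

Provided the catalogue price makes that cheaper than the drug, I can stop with good confidence. I would write the metabolite into the teaching protocol at 100 μM, keeping the cell line, medium and feeding schedule I tested.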